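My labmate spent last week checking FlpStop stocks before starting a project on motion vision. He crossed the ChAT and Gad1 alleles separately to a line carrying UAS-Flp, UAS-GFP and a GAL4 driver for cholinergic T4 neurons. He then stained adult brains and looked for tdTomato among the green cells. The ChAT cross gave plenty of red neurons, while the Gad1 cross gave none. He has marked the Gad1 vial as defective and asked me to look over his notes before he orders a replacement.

Keep the vial, because a sound Gad1 stock could give exactly this result. A UAS reporter inside a gene can stay dark despite GAL4 and Flp, apparently where that locus is silent, although the mechanism is unproven. T4 neurons use ChAT and are not GABAergic, so the two alleles need separate predictions. The ChAT cross already validates the driver and Flp. Now cross the Gad1 allele to nSyb-GAL4 with UAS-Flp. Patterned red labelling elsewhere would clear the stock and make the T4 zero a valid result. Suspect the stock or cross only if that also stays dark.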